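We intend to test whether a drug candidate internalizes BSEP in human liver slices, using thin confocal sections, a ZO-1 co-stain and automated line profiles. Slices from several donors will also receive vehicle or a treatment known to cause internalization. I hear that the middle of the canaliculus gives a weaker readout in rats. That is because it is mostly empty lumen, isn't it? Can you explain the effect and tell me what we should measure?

Human slices and a drug trigger put you outside the setting you heard about. In duct-ligated rat liver, junction/cytoplasm ratios do separate groups more sharply than center ratios. The reason is less secure than the effect. Your idea is close to the most plausible one, that a dim center in a thin section could mean either open lumen or microvilli that have lost transporter. However, altered canalicular shape might also contribute to the junction ratio's advantage. Neither account tells us which score will win in your slices.

Start with the vehicle and reference treatments. Filter profiles on ZO-1 alone, rank them equally by peak symmetry and valley depth, and keep 20–30 of the best per image. Add up BSEP from both sides in 0.5 µm windows on the ZO-1 peaks (M), 0.5 µm windows in nearby cytoplasm (N) and 1 µm windows farther in (F).

Calculate M/(N + F) first, then center/cytoplasm and whole-profile variance from those same profiles. Test your candidate with the measure that best distinguishes the reference treatment while keeping vehicle slices in agreement.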